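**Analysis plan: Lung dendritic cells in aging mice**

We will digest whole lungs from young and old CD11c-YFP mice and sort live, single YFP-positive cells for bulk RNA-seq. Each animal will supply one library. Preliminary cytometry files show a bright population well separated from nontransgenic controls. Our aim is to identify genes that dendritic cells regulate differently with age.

**Rationale.** Identity must be established independently of YFP. Alveolar macrophages and some monocytes and lymphocytes express CD11c themselves, so a perfectly YFP-positive sample can still be mixed. Larval zebrafish mpeg1.1:GFP sorts have the same weakness, collecting metaphocytes, neutrophils, and dendritic-like and NK-like cells with macrophages.

Measured expression is (1 − f)D + fC, where D is dendritic-cell expression, C is contaminant expression and f is the contaminants' RNA share. If f is 0.1 and C is 50 times D, a gene reads about sixfold too high. Changing composition could therefore resemble an aging program.

**Steps.**

1. We will additionally require MHC II and CD26 and exclude CD64, Siglec-F and lymphocyte lineage markers, using single-color and fluorescence-minus-one controls.
2. Pilot qPCR will compare retained, rejected and total YFP-positive cells. Contaminant markers such as *Mertk*, *Cd79a* and *Ncr1* should fall in the retained fraction.
3. Single-cell sequencing will assess residual contaminants and lost subsets at both ages before gates are fixed.
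4. If validation fails, we will sum single-cell counts from identified dendritic cells per mouse.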